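You might see no calcium signal from a mutant PIEZO1 channel and call it insensitive to the drug Yoda1. But this channel senses force, and during stretch the drug can still have its full effect, possibly because force exposes a second site.

Likewise, certain T cells from the mouse intestine make hardly any interferon-γ when given a standard stimulus. Give them three hours with the immune messenger IL-23 first, and producers appear. In both cases the response needs a second input that the routine test never delivers.

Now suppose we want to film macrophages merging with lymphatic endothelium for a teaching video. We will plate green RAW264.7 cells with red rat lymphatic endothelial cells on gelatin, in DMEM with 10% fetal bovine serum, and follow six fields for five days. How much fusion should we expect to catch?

Our well-fed cells resemble the resting channel and the unprimed T cell. Expect under 2% of red cells to turn double positive, so we could easily film nothing useful.

Unlike those examples, this system responds to a subtraction, which you couldn't have deduced. Hybrids become common when serum is removed, perhaps because that mimics stress in tissue. So let the cells attach overnight in 5% serum, wash three times, and supply low-glucose DMEM with 1% fatty-acid-free, low-endotoxin albumin. Start the camera then, and keep serum out for all five days, while double positives climb towards 30%.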